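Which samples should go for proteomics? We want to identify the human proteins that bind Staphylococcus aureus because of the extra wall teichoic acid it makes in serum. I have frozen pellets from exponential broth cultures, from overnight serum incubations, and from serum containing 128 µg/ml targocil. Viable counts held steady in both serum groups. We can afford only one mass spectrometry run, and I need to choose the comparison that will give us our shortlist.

Most people would compare serum with serum plus targocil. However, this export inhibitor can leave D-alanylated teichoic acid elevated in serum despite its broth potency, so real binders could drop off your shortlist.

First prepare separate serum cultures with the TarO inhibitors tarocin A1 (64 µg/ml) and tunicamycin (128 µg/ml), which can prevent the increase. From equal cell numbers, measure polymer by alcian blue native PAGE and D-alanine enzymatically. These doses have had little testing, so submit only groups where (inhibitor − broth)/(serum − broth) is near zero for both, alongside your serum-only control.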